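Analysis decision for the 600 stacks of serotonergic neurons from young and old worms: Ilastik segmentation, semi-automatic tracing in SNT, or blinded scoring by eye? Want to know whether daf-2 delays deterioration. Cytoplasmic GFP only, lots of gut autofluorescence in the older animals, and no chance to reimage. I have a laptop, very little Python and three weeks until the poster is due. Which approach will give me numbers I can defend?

Use blinded scoring by eye. Gut granules look much like GFP beads, and because autofluorescence rises with age and is usually lower in daf-2, Ilastik's errors could mimic your result. Tracing 600 stacks at 10 to 20 minutes each would take 100 to 200 hours, whereas scoring takes about 20 to 30.

1. Choose neurons you can see reliably in old animals. NSM and ADF in the head are largely clear of the gut, while HSN will be harder.

2. Write a rubric using about 30 varied stacks, with example pictures. Count ectopic branches and soma outgrowths, and grade beading from 0 to 3. Pick one primary measure now, and count only features continuous with the neuron.

3. Have a colleague randomise the filenames on copies and keep the key, or use Fiji's Blind Analysis Tools. Crop out the gut where possible, since it hints at age and genotype.

4. Batch-make maximum projections with a recorded Fiji macro, but check suspected defects in the slices. Score about 60 stacks a day. Mark obscured neurons as unscorable and report how many each group lost.

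5. Have a second person score 60 to 100 stacks, and rescore those yourself. Report weighted kappa for grades, aiming for about 0.7 or better.

6. Analyse with the animal as the unit. In jamovi, which needs no coding, use logistic regression for present or absent defects, or ordinal regression for grades. Include age, genotype, their interaction and experimental batch. The interaction tests whether daf-2 changes the age-related increase.

Allow three days for setup, ten for scoring and the rest for analysis and the poster. Plot proportions with confidence intervals and show each replicate. With only two ages, "less age-related deterioration" is safer wording than "delayed".

If you want branch lengths and have time left, trace a random 10 to 15 animals per group in SNT. Ilastik is worthwhile only for soma size in gut-free crops.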